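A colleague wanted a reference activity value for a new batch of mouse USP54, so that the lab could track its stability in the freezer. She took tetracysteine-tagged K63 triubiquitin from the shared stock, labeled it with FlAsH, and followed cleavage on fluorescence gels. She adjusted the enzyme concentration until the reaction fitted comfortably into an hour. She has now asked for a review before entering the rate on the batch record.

This value should stay off the record for now. FlAsH impairs USP54, so a healthy batch can look weak, and tuning the enzyme concentration on that substrate conceals the problem. The size of the effect is not established, and the mouse protein needs its own check, so the number cannot be rescued with a correction factor.

She can get a rough reference rate today by digesting unlabeled K63 triubiquitin and staining with Coomassie. That reaction should also determine her working enzyme concentration.

For a fluorescent assay, she should rebuild the chains. The proximal ubiquitin needs a short tail with one cysteine in place of its final glycine. She should treat the purified trimer with 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for an hour at room temperature, quench with 5 mM DTT, and clean it up by dialysis and size exclusion.

Before adopting the new stock, she should digest it beside unlabeled chains under identical conditions. If the Coomassie bands disappear at the same pace, she can use it for the batch record.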